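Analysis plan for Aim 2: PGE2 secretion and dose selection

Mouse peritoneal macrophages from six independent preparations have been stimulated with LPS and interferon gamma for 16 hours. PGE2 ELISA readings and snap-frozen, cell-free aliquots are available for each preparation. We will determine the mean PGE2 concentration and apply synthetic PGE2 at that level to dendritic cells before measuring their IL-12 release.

Simply averaging the ELISA readings could overdose the dendritic cells, since related cyclooxygenase products probably contribute to the signal. We will therefore quantify by liquid chromatography with tandem mass spectrometry, introducing 2 ng/mL PGE2-d4 before extraction and separating PGD2 chromatographically. Calibrated PGE2/PGE2-d4 area ratios will give nanograms, which we will divide by sample volume and average to set the dose. Because overestimation is not universally observed, we will report each preparation's ratio of ELISA to mass spectrometry values. ELISA data will otherwise indicate only relative prostaglandin output.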